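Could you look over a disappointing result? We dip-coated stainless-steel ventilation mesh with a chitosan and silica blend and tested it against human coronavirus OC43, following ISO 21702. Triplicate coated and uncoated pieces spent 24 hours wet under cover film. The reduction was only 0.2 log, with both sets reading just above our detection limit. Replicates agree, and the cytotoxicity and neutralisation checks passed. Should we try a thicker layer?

Your uncoated mesh also finished near the detection limit, leaving the coating almost nothing to remove. Bare steel filter can itself cut recoverable OC43 by four logs or more over a wet day, so matching it does not show inactivity. Evidence across steels is thin, so check yours before reformulating.

Repeat with three empty sterile plastic dishes added, matching inoculum, film, incubation and recovery. Also recover uncoated mesh immediately. Calculate mean log₁₀ titres per cm² for that baseline (U₀) and the incubated plastic (P), uncoated mesh (U) and coated mesh (C).

Report U₀ − P as natural decay, P − U as substrate activity and U − C as the standard reduction. Label P − C as a nonstandard measure of the whole article, including exposed steel. If plastic collapses too, shorten the exposure.

If the steel proves active, dry 75 µL of virus on 2.5 cm squares and on plastic, uncovered in a safety cabinet for about three hours, then recover and titrate. Credit U − C to the coating only if U now stays near P.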